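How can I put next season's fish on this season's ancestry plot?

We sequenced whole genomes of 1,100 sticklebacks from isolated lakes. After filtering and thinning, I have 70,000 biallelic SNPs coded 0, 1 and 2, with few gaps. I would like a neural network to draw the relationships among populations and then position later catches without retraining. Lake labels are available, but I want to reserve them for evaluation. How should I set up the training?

Train a contrastive encoder, which pulls two corrupted views of one fish together and pushes other fish away. The crucial choice is to corrupt the views by flipping alleles. Merely hiding calls feels safer, but can give several times the error on new individuals, however many you hide. Possibly the untouched calls serve as a fingerprint, whereas unannounced changes force the network to tolerate differences like those among relatives. That explanation has not been tested.

1. Set aside some fish from every lake.
2. For every view in every batch, draw a flip rate and a separate mask rate, each uniform between 0 and 0.99. They need not resemble sequencing error rates.
3. Flip each site with the first probability. Homozygotes become 1, and heterozygotes become 0 or 2 with equal odds.
4. Then mask sites with the second probability, and one-hot encode 0, 1, 2 and missing.
5. Use two convolutional and three dense layers, ending in three outputs normalized to unit length.
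6. Call the embeddings of one fish's views a and p, and another fish's embedding n. For each such triple, subtract (a+p+2n)/4 from all three, then divide them by the largest resulting length. Using these vectors, minimize log(1 + Σ[exp(a·n − a·p) − exp(−2)]), where the sum runs over negatives.
7. Pass unaltered genotypes, including later catches, through the trained encoder and draw the sphere with an equal-area projection.

Support for this recipe comes mainly from one architecture and well-separated populations, so check it on your lakes. Cross flip and mask maxima of 0, 0.5 and 0.99 over several seeds, labeling reserved fish by their three nearest training neighbors. A difference of about one point settles nothing. Finally, give groups of reserved fish a shared missing 20% of sites, and confirm that they do not gather by their gaps.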